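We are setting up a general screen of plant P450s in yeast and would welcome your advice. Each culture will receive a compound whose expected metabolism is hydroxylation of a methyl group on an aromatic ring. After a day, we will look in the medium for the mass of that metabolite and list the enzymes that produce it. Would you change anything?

Search for the carboxylic acid too, or you risk listing active enzymes as inactive. With pinoxaden and grass CYP81s, day-old medium contains acid and no detectable alcohol. Whether the alcohol is consumed or merely goes unseen, searching for it alone fails.

Your compound may behave differently, so compare expressing and empty-vector yeast at about 3 and 24 hours. After allowing for any ester hydrolysis, add 15.995 Da for alcohol, 13.979 for aldehyde and 29.974 for acid. List every enzyme giving a confirmed, P450-dependent product, and retest the remainder in microsomes.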